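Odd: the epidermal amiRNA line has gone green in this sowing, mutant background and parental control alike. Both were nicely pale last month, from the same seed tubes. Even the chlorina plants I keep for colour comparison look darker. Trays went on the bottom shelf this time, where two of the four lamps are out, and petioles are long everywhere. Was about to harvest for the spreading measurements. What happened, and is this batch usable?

Low light is almost certainly the cause. The long petioles are a typical shade response, and your chlorina plants have darkened too, which points to the growing conditions because their colour doesn't depend on the amiRNA. Plants with limited chlorophyll synthesis often look much greener in dim light, where they suffer less light stress and pigment production can keep up with growth. With the same seed tubes and both backgrounds affected, I wouldn't suspect the lines.

I wouldn't use this batch for the spreading measurements. The parental control has lost its phenotype, so you have little contrast against which to detect a difference. Shade also changes leaf thickness and cell size, and may affect movement itself, so even RNA measurements wouldn't be comparable with last month's.

Resow now on the original shelf, or replace the lamps first. Measure the light at rosette height and match last month's position. If you have no record, about 120 to 150 micromoles per square metre per second is usual for Arabidopsis. A phone lux meter is good enough for comparing shelves with the same lamp type. Check the timer and temperature too, since warmth also lengthens petioles. Mix the genotypes within each tray and rotate the trays twice a week.

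To confirm the explanation, move a few of the current plants, including chlorina, back under full light. New leaves should come out pale within a week or so, although the older ones may stay green. Don't measure these plants either, as their leaves will have developed under mixed conditions, but they're fine for genotyping or seed. If chlorina turns pale again and the amiRNA plants don't, check amiRNA levels by northern blot or stem-loop RT-qPCR.

For future sowings, photograph the parental control and chlorina beside a colour card at about two weeks. That will reveal a lighting problem well before harvest.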